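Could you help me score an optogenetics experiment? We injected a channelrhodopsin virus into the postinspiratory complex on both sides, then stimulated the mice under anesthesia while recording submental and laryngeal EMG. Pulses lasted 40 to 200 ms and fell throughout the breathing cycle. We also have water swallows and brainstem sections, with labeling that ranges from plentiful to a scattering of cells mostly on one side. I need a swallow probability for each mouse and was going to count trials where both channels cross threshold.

That count could credit your weakly labeled mice with swallows they never made. Sparse, lopsided expression can drive both muscle groups in reversed order, for only as long as the light lasts.

Calculate laryngeal peak time minus submental peak time for every trial. Within each mouse and response pattern, regress burst duration on pulse duration. Then use four labels:

- **Swallows** have a positive lag, outlast brief pulses, and have a slope near zero.
- **Atypical mixed responses** show clear bursts on both channels with a negative lag, stay within the pulse, and lengthen with it.
- **Laryngeal activation** follows the pulse but is mainly laryngeal.
- **No response** means neither channel is recruited.

Confirm normal timing with your water swallows, without demanding equal size, and flag doubtful trials. Divide only true swallows by pulses delivered.

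Count labeled neurons per side, blind to the EMG, and compare response type with total and asymmetry. Report atypical mice separately. The link to expression rests on few animals, so check it in your sections and set no cell-count cutoff.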